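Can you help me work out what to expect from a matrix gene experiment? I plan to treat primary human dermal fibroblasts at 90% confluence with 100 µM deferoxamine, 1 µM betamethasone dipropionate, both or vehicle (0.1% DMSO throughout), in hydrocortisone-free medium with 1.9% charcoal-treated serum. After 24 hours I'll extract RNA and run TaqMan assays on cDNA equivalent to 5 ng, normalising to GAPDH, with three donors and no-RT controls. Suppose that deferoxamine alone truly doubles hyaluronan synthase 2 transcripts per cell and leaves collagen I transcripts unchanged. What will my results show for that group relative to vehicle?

I start with what the assay reports, which is the amount of each target transcript relative to GAPDH in the same cDNA. A true doubling will read as a doubling only if GAPDH holds still, so I need to ask what deferoxamine does to it.

Deferoxamine chelates the iron required by the prolyl hydroxylases that mark HIF-1α for destruction. At 100 µM for 24 hours, particularly in low serum, I expect substantial HIF stabilisation. GAPDH is a glycolytic gene induced by HIF, so the denominator should rise. A rough estimate is twofold, perhaps 1.5- to threefold depending on the donor. That is only about one PCR cycle, easily overlooked, but it is as large as the effect being sought. Loading 5 ng throughout cannot prevent it, and neither the no-RT controls nor agreement among donors would reveal it.

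If deferoxamine did nothing to either matrix gene, I would therefore see both apparently fall by about half. With the stated biology, hyaluronan synthase 2 becomes two divided by two, and collagen I becomes one divided by two. I also wonder about growth arrest changing total RNA per cell, but that should be modest in nearly confluent cells over one day, and it cancels in the ratio anyway.

So I expect your results to show hyaluronan synthase 2 roughly unchanged, at about 0.7 to 1.3 times vehicle, and collagen I falsely reduced to about 0.3 to 0.7 times vehicle. You would miss the real induction and might infer an antifibrotic effect, and the combination group would be distorted too. I would normalise to two or three references outside the HIF response, such as TBP, RPLP0 and B2M, after confirming their stability across all four treatments. A GAPDH Ct about one cycle earlier at equal input, with those references steady, would confirm the problem.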